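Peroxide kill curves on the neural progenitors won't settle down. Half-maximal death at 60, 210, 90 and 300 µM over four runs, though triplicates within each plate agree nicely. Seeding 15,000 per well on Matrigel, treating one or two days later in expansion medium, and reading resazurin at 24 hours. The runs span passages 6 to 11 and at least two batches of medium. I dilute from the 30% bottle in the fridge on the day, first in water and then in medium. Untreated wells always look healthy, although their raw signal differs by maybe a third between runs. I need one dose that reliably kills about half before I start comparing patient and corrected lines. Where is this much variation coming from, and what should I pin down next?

Cell number at treatment is the likeliest source. Cells consume peroxide, so dose per cell matters, and an extra day's growth could nearly halve it. Next is loss in the medium, where pyruvate and B-27's catalase destroy peroxide within minutes.

Treat exactly 24 hours after seeding. Dilute in water, add immediately to cells in pyruvate-free, supplement-free medium, and restore expansion medium after one hour. Keep to one medium batch and a narrow passage range.

First run 10 to 500 µM on 7,500, 15,000 and 30,000 cells to test density, then repeat your chosen density three times. If drift persists, replace the peroxide.

For patient versus corrected lines, use five or six doses and count spare wells at treatment, because a growth difference could masquerade as sensitivity.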